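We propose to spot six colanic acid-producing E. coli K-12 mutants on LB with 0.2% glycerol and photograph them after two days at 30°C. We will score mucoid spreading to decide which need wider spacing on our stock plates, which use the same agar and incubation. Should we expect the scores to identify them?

Review. Scoring by eye raises the possibility of activity that never becomes visible. A fly genetic driver, for instance, can silence genes in cells where its marker stays dark, probably because fluorescence needs stronger activity. Likewise, mucoidy probably depends largely on shedding, so a strain with anchored polymer can look modest while expressing capsule genes strongly.

That misleads only when appearance stands in for expression. You want to know which spots spread, and you will observe exactly that under the conditions of use. A compact strain may well be your highest expresser, but it still needs no extra room. Expect the scores to serve, and space the spreading strains more widely as proposed.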